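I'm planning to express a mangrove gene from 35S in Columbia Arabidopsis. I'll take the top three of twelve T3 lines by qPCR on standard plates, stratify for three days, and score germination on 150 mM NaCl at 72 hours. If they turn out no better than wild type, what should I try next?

Best answer: Look at the gap between where you screen and where you test. A stressed cell may make or degrade RNA at different rates, so a message can be abundant during screening and scarce when needed. Salt can do this to a 35S transcript, making a helpful gene look inert, though how often is unknown.

Measure all twelve lines and wild type on standard and salt plates at 48–72 hours, with three independent pools each and salt-stable references. Choose again by expression on salt. A drop in just one line suggests its insertion site.

Drops across independent lines implicate the construct and leave your negative result inconclusive. In that case, test an unrelated reporter with the same promoter and terminator. If it holds steady, a stress-induced host microRNA is a plausible, unproven culprit. Disrupt candidate sites with synonymous changes, make new lines, and check that their transcript persists on salt.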